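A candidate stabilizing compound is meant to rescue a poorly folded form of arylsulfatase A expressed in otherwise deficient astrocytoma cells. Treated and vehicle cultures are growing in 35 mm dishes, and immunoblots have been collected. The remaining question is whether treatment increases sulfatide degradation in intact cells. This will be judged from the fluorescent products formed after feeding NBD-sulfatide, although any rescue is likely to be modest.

Product formed equals substrate delivered times the fraction cleaved, so slight cleavage demands generous delivery. Being anionic like DNA, sulfatide can ride a cationic transfection reagent. Give each dish 5 nmol NBD-sulfatide in 1.5 µL methanol, premixed with 1.5 µL FuGENE HD, for roughly three to four times albumin's delivery. That estimate is thinly supported, so confirm it with parallel albumin dishes.

Product retained equals product formed minus product exported, and most is exported. Cell extracts therefore miss the bulk. Load for 6 hours, wash, chase for 18 hours, and compare products in the chase medium.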